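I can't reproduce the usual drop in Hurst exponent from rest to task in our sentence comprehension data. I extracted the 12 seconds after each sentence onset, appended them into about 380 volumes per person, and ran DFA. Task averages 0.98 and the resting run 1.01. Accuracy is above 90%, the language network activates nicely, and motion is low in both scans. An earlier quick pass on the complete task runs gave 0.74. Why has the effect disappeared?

The splicing has most likely hidden it. Joining short task segments tends to raise the exponent towards resting values, while cutting rest changes it much less. Your complete task runs gave 0.74 against 1.01 at rest, which is the drop you expected, provided that quick pass used comparable preprocessing.

At a TR of 2 s, your 380 volumes would be about 63 pieces of six samples each, so almost every window spans a join. The cause of the rise is uncertain, but splicing may disrupt the trial rhythm that flattens the whole-run slope, and shorter fitting ranges emphasise haemodynamic smoothness. If sentences are less than 12 s apart, you have also duplicated volumes. Good accuracy and activation show that the task worked, but cannot validate the exponent.

First, run the intact task and rest scans through exactly the same cleaning, trimmed to equal length. Use linear detrending and the same 10 to 15 logarithmically spaced windows, from about 8 samples to a quarter of the run length. Estimate each run separately and average the exponents within each person. If task returns to about 0.74 and splicing that same cleaned data restores 0.98, you have found the cause. Applying your sentence timings to the resting scan is a useful extra control, showing what the cutting does without a task.

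If the intact task runs now give about 1 as well, compare your current settings with the quick pass. Low-pass filtering or smaller windows tend to raise the exponent, while stronger high-pass filtering lowers it.

Before reporting the drop, inspect the log-log plots and repeat the analysis with the modelled sentence responses regressed out, since regular stimulus timing can itself bend the curve. A drop that survives is better evidence of a change in ongoing dynamics. Describe it as an effect of the whole task run.

For a sentence-specific measure, compare the spliced series with rest cut to the same segment and total lengths, fitting small windows where both plots are straight. Work region by region, since language areas may differ even when global averages match. This indexes short-scale structure and cannot establish long-range memory within 12 s. The GLM and trial-to-trial response variability are also useful for that question.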